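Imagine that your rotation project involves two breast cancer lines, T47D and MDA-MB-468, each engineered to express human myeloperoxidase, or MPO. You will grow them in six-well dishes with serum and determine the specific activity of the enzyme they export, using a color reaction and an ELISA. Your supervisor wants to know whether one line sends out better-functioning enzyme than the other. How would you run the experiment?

Most of you would collect the medium, run both assays and divide. But think about where that enzyme has been. It has spent up to two days in medium containing hydrogen peroxide, which knocks out its activity for good. Serum doesn't save it. The ELISA goes on counting the ruined molecules, so your answer comes out low. Worse, the size of the error depends on the line. Cells with quite active MPO inside them can appear to secrete the poorest enzyme.

So here is the step to underline. Put catalase in the growth medium of both lines, keep it there for 48 hours, and change to fresh catalase medium after the first day. That prevents almost all the damage. We have firm evidence for this in T47D and HL60, while for MDA-MB-468 we rely on hands-on experience.

How much do you add? Nobody has pinned down the requirement. Try 0.5 µM, which T47D cells tolerate.

When you collect, add 50 nM catalase to be safe. Could you skip the feeding and just do that? No, because you would be protecting enzyme that had already died.

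Your sample now contains something that destroys peroxide, and your color reaction needs peroxide. You therefore coat a high-binding plate with polyclonal anti-MPO at 2 µg/mL, let it catch the MPO, and wash the catalase away. Add TMB substrate and allow 30 to 45 minutes.

Measure total MPO in a second set of wells, because people who run this assay find that the activity reaction can wreck the antigen. Read both signals against purified MPO, and divide activity by antigen.

Last, look at how your values compare with the purified enzyme's. If they are still much lower, repeat with a higher catalase dose. Then bring your supervisor the comparison from the cultures that were protected all along.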